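Within a day of amputation, wound tissue seals the notochord, the stiff rod in a tadpole's tail. Staining reagents that entered the fresh cut now penetrate poorly, so an RNA can appear to fade while it is still there.

An oily insecticide can similarly appear inactive on psyllids, small sap-feeding insects, until surfactant is added, probably because it spreads and penetrates poorly on wax. Both methods can return a blank that says little about the target within.

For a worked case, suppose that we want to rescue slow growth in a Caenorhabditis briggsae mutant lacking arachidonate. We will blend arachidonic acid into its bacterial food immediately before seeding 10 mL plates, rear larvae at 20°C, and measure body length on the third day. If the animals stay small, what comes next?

Again the treatment begins on the far side of a boundary, where exclusion and inactivity look alike. The lipid takes the place of the stain or insecticide, and the nematode's membranes that of the seal or wax. We could underestimate rescue and abandon a correct hypothesis.

Instead of borrowing a cut or a surfactant, try the methyl ester. In daf-7;fat-3 C. elegans fed this way, 50 µM methyl arachidonate reduces dauer arrest although the free acid does not, probably owing to better entry. For C. briggsae this is only a suspicion, so compare ester, acid and vehicle side by side. Add 5 µL of 100 mM ethanolic stock to each plate's bacteria, titrate from there, and measure arachidonate in washed animals before ruling it out.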